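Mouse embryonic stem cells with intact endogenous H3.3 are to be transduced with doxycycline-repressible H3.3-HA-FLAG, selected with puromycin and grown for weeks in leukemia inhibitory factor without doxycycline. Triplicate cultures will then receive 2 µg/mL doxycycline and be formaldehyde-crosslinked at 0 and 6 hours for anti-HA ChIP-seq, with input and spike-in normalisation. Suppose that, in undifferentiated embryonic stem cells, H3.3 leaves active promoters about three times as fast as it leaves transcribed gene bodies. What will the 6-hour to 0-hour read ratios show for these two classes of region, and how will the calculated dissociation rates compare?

Doxycycline shuts off transcription of the tagged H3.3 while endogenous H3.3 continues to be made. As the tagged supply runs down, departing histones are increasingly replaced by untagged ones, and the anti-HA signal falls. Spike-in normalisation preserves this overall loss. For first-order decay, the 6-hour to 0-hour ratio R gives an apparent dissociation rate of −ln(R)/6 per hour.

Could weeks of extra, tagged histone have changed the cells? To overturn the comparison, it would have to drive substantial differentiation or alter turnover differently at the two classes of region. That is unlikely, because the tag is small, the protein joins a large normal H3.3 pool, and leukemia inhibitory factor maintains self-renewal. Promoters and gene bodies are also measured in the same cells, so they share any modest change in growth.

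Both ratios should therefore fall below one, with active promoters showing the lower value. With ideal decay, the promoter ratio is the cube of the gene-body ratio. For illustration, if gene bodies retain 0.70 of their signal, promoters retain about 0.34, giving rates of roughly 0.06 and 0.18 per hour.

The calculated dissociation rate will be clearly higher at promoters, by up to about threefold. As usual in a chase, these are apparent rates, and shared dilution by replication and residual tagged histone can narrow the gap without changing the order.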